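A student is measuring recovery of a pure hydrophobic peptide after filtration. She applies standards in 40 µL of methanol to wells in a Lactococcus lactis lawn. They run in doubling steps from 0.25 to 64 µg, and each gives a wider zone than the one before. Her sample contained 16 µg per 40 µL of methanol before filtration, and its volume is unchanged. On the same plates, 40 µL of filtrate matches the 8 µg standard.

**When can a smaller zone conceal a larger dose?**

This can happen when a hydrophobic peptide's response peaks and then declines, so that two doses produce the same diameter.

**Does that complicate her reading?**

It does not. Her standards rise throughout a range extending well beyond the 16 µg that the filtrate could contain, so ordinary calibration applies.

**How should she calculate recovery?**

She should read the amount from the standards and divide it by the starting amount. Recovery is 8/16, or about 50%, and no wider dose search is needed.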